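An NADH oxidation assay is intended to measure how fast respiratory complex I works. In preparations from Yarrowia yeast, a co-purifying enzyme called NDH2 uses the same substrate and can make an inactive mutant look functional. Deamino-NADH, which NDH2 essentially cannot use, separates the two.

Electrophysiologists measure a brief resurgent current when the sodium channel Nav1.9 is repolarized. A slower current, probably from channels reopening, can be mistaken for it. Cells lacking the accessory protein needed for resurgence show that slow current by itself. In each case, a healthy reading is possible with the named activity absent.

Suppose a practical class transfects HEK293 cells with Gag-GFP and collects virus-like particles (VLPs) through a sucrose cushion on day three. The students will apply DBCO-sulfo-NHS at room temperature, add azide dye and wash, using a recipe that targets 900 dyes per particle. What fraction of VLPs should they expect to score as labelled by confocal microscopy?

Again, one readout has two possible sources, and the intended one stands to collect credit for both.

| Total | Credited to | Also supplied by |
|---|---|---|
| NADH consumed | Complex I | NDH2 |
| Inward current | Resurgence | Slow current |
| Bound dye | VLPs | Co-purified extracellular vesicles |

The match warns that "nearly all" may be too high, but cannot supply a number. For this system it is about 5%. Vesicles and VLPs leave the same cells with very different reactivities, and vesicles making up a quarter of the particles can hold almost all the dye.

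With no selective reagent like deamino-NADH in this protocol, follow the electrophysiologists and measure the other contributor alone. Label mock-transfection vesicles with matched culture history, concentration and chemistry. Multiply their dyes per particle by the mixture's GFP-negative fraction, and credit VLPs only with the part of the average that remains.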